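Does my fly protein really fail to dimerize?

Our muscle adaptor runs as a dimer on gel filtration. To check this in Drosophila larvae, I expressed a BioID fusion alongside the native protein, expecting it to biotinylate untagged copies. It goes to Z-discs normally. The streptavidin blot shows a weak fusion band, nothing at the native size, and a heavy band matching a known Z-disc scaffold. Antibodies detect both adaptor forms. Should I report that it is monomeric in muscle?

No, this blot cannot settle that. The clue is the weak fusion band. If the adaptor barely picks up biotin with the ligase attached, an untagged copy beside it may pick up too little to see. How well a protein serves as a substrate can matter more than how close it sits, which would also explain the brighter scaffold.

First confirm that the scaffold band is absent from ligase-only larvae, and check its identity by realigning antibody and streptavidin strips cut from one membrane. Next, fuse the ligase to the scaffold and verify its localization. If that fusion labels other neighbors well but hardly touches the adaptor, the adaptor probably accepts biotin poorly. You would then expect little or no native band from either a monomer or a dimer.

If the scaffold fusion labels the adaptor well, look into your original tag position and the proportion of tagged to native protein. Either way, test dimerization independently, for example by co-immunoprecipitating two differently tagged copies.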